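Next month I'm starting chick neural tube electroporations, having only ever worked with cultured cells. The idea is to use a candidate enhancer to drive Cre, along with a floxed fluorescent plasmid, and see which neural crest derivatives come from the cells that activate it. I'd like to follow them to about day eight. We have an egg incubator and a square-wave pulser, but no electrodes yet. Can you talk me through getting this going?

Plan on an integrating reporter, such as a floxed-stop in Tol2 or piggyBac plus transposase, because ordinary plasmids largely dilute out by day eight. Order parallel platinum electrodes spaced 4 mm apart.

Incubate eggs sideways at 38°C to HH8 to 9 for cranial crest, or HH11 to 14 for trunk. Remove 3 mL of albumen, window, and fill the lumen with DNA at 1 to 2 µg/µL plus Fast Green. Add Ringer's and try five 50 ms pulses at 15 to 20 V. DNA enters the positive side. Seal well and humidify, since drying kills many embryos.

Practice with constitutive GFP first, then use about three dozen eggs per run, expecting to lose half or more. Include a constitutive second color and an enhancerless Cre control, because even slight leak labels permanently. Before calling a derivative negative, check that ubiquitous Cre labels it, since reporters can be faint in some cell types. If only the second color appears there, try another reporter.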